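Dear student,

A microbiologist who grows colonies from a crushed lymph node naturally believes that bacteria penetrated its immune tissue. They may only have reached the capsule and attached vessels, which went into the grinder with everything else.

A chemist can be similarly fooled when an oil-water interface seems to stiffen. Nanoparticles, probably aggregated by dissolved water, sink onto it and mimic an adsorbed film. Neither measurement distinguishes arriving at something from joining it.

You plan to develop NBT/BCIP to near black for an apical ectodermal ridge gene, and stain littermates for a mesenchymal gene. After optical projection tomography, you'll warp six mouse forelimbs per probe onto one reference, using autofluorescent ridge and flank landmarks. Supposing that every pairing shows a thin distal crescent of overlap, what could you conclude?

You too would be inferring membership where mere contact could give the same reading. Your ridge signal is the capsule's bacteria or the sediment, and mesenchyme gets the credit. Such dark stain hides the ridge from registration. You might expect a resulting gap, making overlap especially persuasive, but the signal in fact spreads inward, probably because of poor landmarks and limited resolution. Your crescent would probably be artefactual, however reproducible.

Keep dark scans for broad domains only. For the ridge gene, switch to a peroxidase-linked antibody and fluorescent tyramide, and omit glutaraldehyde. The crescent may shrink, but warped data still won't reliably resolve touching layers. Please double-label and section one limb before writing "coexpressed".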